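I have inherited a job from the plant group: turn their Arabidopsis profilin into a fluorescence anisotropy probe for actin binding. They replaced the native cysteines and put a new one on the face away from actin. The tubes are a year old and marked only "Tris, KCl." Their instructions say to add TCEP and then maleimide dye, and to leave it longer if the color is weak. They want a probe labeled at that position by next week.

A lone exposed cysteine has sat for a year with no reductant, so I may have been handed mostly disulfide dimer. I cannot assume that TCEP will open it. Resistance is known from cytochrome b5, but I have no evidence either way for profilin, and a gel will tell me.

I will run three nonreducing lanes: untreated, TCEP-treated, and treated with 10 mM DTT for 30 minutes at room temperature. Whichever treatment clears the band at double the mass gets used on the batch. If neither does, I will vary concentration and time.

Leftover DTT would use up my dye, so I need to desalt well and label straight away, with fivefold dye for two hours at room temperature and pH 7.4.

I will ignore the advice to leave it longer. That gives lysines time to react, and profilin labeled there might still produce a convincing actin titration. Weak color should send me back to reduction and desalting. Before handing anything over, I want tandem mass spectra of tryptic peptides showing dye on the cysteine alone.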